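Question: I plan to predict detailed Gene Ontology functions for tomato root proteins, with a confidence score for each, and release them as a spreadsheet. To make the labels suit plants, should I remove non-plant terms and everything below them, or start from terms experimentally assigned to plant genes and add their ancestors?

Best answer: Your first option judges candidates solely by where they sit. Rules like that lose real cases that turn up in unexpected places. Cutting a blot to a protein's predicted size can similarly discard claudin-23, which runs much higher in colon cells, probably as an assembly.

Your misplaced bands are plant terms under animal-centred parents. Epidermal cell fate specification is curated for root genes, yet its ancestor has been marked as non-plant. Pruning would make those genes seem to lack that role.

Take the second option, drawing on all green plants, since tomato alone would miss common functions. Add plant-only terms too. Read the annotations behind each constraint conflict, and retain valid ones. When a prediction lands outside the set, report its most specific allowed ancestors as hypotheses.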